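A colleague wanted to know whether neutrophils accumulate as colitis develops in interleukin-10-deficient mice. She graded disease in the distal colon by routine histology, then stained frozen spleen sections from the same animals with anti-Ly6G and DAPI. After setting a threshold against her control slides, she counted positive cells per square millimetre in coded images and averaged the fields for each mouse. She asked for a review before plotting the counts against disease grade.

Her approach is sound. Ly6G counts become misleading when the stained tissue contains mouse distal colonic epithelium, which expresses the marker even in health. Such tissue calls for an independent neutrophil marker and exclusion of epithelial cells. Here the colon supplied only the disease grade. Every Ly6G count came from spleen, which contains no colonocytes, so the usual interpretation holds and no extra stain is needed. She can go ahead with the plot, using one point per mouse and labelling the measurement as splenic neutrophil density.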